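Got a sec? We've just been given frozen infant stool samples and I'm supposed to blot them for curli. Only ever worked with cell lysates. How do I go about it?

The big difference from lysates is that curli fibers survive boiling in SDS, so you need formic acid to release the major subunit, CsgA, before blotting. Work out the method on controls and one plentiful sample first. Handle stool at BSL-2, homogenizing in a biosafety cabinet, and use the acid in a fume hood.

Chip off 50 to 100 mg while frozen, weigh it, and homogenize in 1 mL of cold PBS with protease inhibitors. Let coarse debris settle briefly, then spin the suspension at about 16,000 g for 15 minutes. Keep the pellet, which holds the bacteria and curli. Heat it in 2% SDS at 95 °C for 10 minutes, spin at room temperature, and wash twice with water to remove soluble protein and fat.

Split the pellet in two. Disperse one half in 500 µL of 90% formic acid, and the other in water. Freeze both at -80 °C for an hour and lyophilize for 24 hours in acid-compatible equipment. A suitable SpeedVac or nitrogen in the hood may also do. Plan on three rounds with fresh acid, since curli in gut tissue can stay too aggregated to enter the gel after one. Stool may differ, so compare one and three rounds in your pilot.

Resuspend in 40 µL of sample buffer, spin, and load the supernatant promptly without boiling. If it turns yellow, first add 1 M Tris base a microliter at a time until blue. Hexafluoroisopropanol is an alternative to the acid that evaporates more easily, and also needs the hood.

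Load equal stool equivalents on a 15% gel, transfer to 0.2 µm PVDF with the stacking gel and wells attached, and probe with anti-CsgA. Look for a band around 15 to 17 kDa that appears or strengthens with acid, and a dimer at twice that. If signal stays in the well, try further acid rounds before calling the sample negative. For controls, use curli-producing E. coli grown on YESCA agar for 48 hours at 26 °C, a csgA deletion strain, and a secondary-only blot. There's no useful housekeeping protein, so dry a separate portion and normalize to dry weight.

Spike some stool with the positive bacteria before extraction, too. If the spike disappears, check the discarded debris and washes. Cultured curli may dissolve more easily, so a good spike doesn't prove the acid treatment was sufficient. If it comes through but your samples are blank, wells included, try more stool and csgA qPCR, since some infants carry few curli producers, though PCR only shows that the gene is there.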